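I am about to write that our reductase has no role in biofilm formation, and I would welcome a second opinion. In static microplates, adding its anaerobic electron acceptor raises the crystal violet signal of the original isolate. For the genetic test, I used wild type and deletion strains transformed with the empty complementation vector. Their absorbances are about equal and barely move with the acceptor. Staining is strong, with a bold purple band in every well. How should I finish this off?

The response disappeared from your wild type once it carried the vector, so this comparison cannot yet rule out the gene. An empty plasmid can enlarge that band at the liquid surface, swamping respiration-driven attachment on the floor. If the floor supplies a fraction f of untreated signal and alone changes k-fold, the total changes by 1 + f(k − 1). With f at 0.1, a tripling reads as just 1.2-fold.

Repeat with untransformed wild type and mutant beside the vector and complemented strains, each with and without acceptor. Name floor attachment as your primary outcome now. Before any solvent goes in, photograph the dry, stained wells sideways and from underneath, and score band and floor separately. Where the band is heavy, quantify floor staining from the images.

A floor response present in the wild type, lost in the mutant and restored by complementation supports a role for the reductase. Verify restored activity by assaying the respiration product. How widely vectors do this is unknown, so let the untransformed pair tell you about yours.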